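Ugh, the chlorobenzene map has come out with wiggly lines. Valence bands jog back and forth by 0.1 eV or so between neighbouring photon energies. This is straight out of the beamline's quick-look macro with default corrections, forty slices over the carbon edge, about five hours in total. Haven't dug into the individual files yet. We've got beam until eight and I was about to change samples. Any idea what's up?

My bet is the macro, either aligning slices on features that change across the edge or using a noisy photon energy readback. Slow drift wouldn't usually zigzag. Keep the sample in for another fifteen minutes and overlay five or six neighbouring raw slices where the map wiggles, ideally below the edge, using nominal photon energy minus kinetic energy.

- If the wiggles vanish, it's the corrections. Reprocess with automatic alignment and energy correction off, and change samples.
- If they remain and match the difference between requested and readback photon energy, the monochromator is landing unevenly. Rebuild using the readback, and in future approach from one direction with a few seconds of settling time.
- If neither helps, suspect unrecorded photon energy jumps or changing potentials in the gas cell. Plot the offsets in acquisition order against pressure and ring current, since interleaved passes can turn slow drift into a zigzag. Then repeat one short spectrum three times without moving anything, and three times moving away and back. Jumps only after moving implicate the monochromator.

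Provided all bands in a slice move together and stay sharp, you can rescue the map by aligning on the band whose shape changes least. Try the chlorine lone pair peaks near 11.3 and 11.7 eV, checking that they stay visible and keep their shape throughout. Even a sharp first band can mislead, because resonance redistributes vibrational intensity and the alignment can hop between peaks. Take one good spectrum below the edge as a shape and energy reference before swapping. Only smeared or doubled slices need retaking, unless their sweeps were saved separately.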